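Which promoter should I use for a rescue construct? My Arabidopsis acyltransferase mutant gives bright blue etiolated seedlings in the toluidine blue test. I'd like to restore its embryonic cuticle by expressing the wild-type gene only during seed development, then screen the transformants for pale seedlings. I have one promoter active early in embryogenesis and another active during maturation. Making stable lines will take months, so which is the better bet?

Stain the mutant's embryos before cloning either construct. Its barrier may fail only after germination, leaving no embryonic leak to rescue. Dissect stage-matched mutant and wild-type embryos once they fill the seed, before drying. Younger ones mislead, as even wild type stays permeable until about mid torpedo and tightens gradually. Dip many uninjured embryos in 0.05% toluidine blue with 0.4% Tween 20 for one minute, then wash five times. If only the mutant stains, proceed and score rescue in embryos. If both exclude dye, try a promoter active after germination.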